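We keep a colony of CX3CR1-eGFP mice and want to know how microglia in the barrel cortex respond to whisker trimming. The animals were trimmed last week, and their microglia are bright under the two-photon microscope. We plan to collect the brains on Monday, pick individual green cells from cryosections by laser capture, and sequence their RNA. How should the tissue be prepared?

A quick trial on fresh-frozen brain would probably show faint cells and suggest, wrongly, that eGFP needs paraformaldehyde.

Consider what each sequenced cell must survive. Its eGFP is soluble, yet must still mark it after freezing, ethanol and xylene. Its RNA must then be extracted and copied. Aldehydes anchor the protein by crosslinking, but the same chemistry lowers RNA yield and quality. We therefore need protection without crosslinks, and sucrose provides it, possibly by limiting freezing damage and leakage, although that explanation is unproven.

Perfuse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Refrigerate the unfixed brain overnight in 30% sucrose in PBS, and freeze it in isopentane at −40 °C. Cut 8-µm sections, dehydrate through ethanol and xylene, and vacuum-dry for at least an hour.

Bright cells stay identifiable, and an RNA integrity number above 8 is achievable. The evidence comes from one laboratory, so inspect a fully dried pilot slide and test the RNA left after capture.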